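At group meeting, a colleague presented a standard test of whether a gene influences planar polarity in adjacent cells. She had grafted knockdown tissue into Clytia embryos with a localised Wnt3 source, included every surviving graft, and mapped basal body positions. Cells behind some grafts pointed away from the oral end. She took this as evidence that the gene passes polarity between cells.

Such reversal can arise in two ways. Incompletely integrated grafts can become aboral poles without any knockdown, orienting even distant cells radially. Core polarity knockdowns, on limited evidence, reverse aboral neighbours but spare oral and lateral ones. Looking only behind the graft cannot separate them.

She should first examine three-dimensional actin images of uncompressed embryos, with basal bodies hidden, and set aside grafts showing protrusion, rosettes or rings of elongated cells. She can then compare all sides of the remaining grafts with matched controls, treating negatives near the Wnt3 source as uninformative.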